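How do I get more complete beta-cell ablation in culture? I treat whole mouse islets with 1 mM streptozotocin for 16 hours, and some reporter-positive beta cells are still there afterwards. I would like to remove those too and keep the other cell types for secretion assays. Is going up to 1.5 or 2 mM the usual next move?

That will probably cost you the other cells too. Despite GLUT2-mediated uptake, 1.5 mM can wipe out almost the whole islet. Evidence for the exact boundary is limited, so test small increments around your current dose alongside vehicle.

Disperse the islets, include their supernatant, and run flow cytometry with your reporter and a viability stain. For beta and non-beta cells separately, calculate living cells over all cells, dead included, then divide by the vehicle fraction. Stop increasing once non-beta survival slips from about one, even if some beta cells remain.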